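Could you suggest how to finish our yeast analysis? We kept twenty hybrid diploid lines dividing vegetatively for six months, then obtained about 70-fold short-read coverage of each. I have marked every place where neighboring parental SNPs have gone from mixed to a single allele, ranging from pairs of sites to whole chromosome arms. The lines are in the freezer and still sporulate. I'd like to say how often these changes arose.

Base the frequency on stretches containing at least ten SNPs before merging. Smaller ones, particularly your pairs, can be diploid miscalls even at that depth, because neighboring sites share reads and alignment mistakes. Hold them aside unless independently confirmed.

Ten is only a lightly tested default, so thaw several lines and sequence all four spores of a tetrad from each. Real stretches segregate 4:0, while 2:2 or 3:1 exposes a miscall. Find the lowest SNP count from which no stretch fails, use it across all twenty lines, and describe the frequency as conservative.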